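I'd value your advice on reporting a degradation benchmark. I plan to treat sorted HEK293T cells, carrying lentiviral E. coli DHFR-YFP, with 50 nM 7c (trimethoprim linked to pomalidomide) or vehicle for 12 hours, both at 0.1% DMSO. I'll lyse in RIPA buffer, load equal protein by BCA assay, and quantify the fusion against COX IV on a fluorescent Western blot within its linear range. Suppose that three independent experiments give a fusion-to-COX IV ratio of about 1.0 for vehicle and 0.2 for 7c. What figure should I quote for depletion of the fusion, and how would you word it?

The fraction remaining is the treated ratio divided by the vehicle ratio, 0.2/1.0, corresponding to 80% depletion.

One possible distortion is that 7c kills cells or slows their growth. Equal protein loading and COX IV normalisation already correct for having fewer cells, so toxicity would have to lower the fusion fivefold relative to COX IV, or raise COX IV similarly relative to total protein. Neither is plausible after 12 hours at 50 nM. Trimethoprim binds human DHFR very weakly, pomalidomide is not appreciably toxic to HEK293T cells at this concentration, and DMSO is matched. Slower growth would, if anything, reduce dilution of a stable fusion. The linear fluorescent readout also makes the ratio suitable for quantitative reporting.

The figure to quote is therefore about 80%, worded as: "Treatment with 50 nM 7c for 12 hours reduced E. coli DHFR-YFP abundance in HEK293T cells by approximately 80% relative to vehicle (0.1% DMSO), measured by fluorescent Western blot and normalised to COX IV (three independent experiments)." The observed spread should accompany it, and it describes depletion at this dose and time rather than maximal degradation.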